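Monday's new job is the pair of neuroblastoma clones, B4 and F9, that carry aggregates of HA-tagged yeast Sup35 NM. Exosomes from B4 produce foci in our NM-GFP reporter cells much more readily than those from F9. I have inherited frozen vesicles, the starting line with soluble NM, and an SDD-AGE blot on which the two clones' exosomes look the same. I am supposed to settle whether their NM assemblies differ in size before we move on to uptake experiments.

That blot cannot settle it. SDS destroys sensitive assemblies, and agarose barely separates small oligomers, so a substantial difference could be invisible. I need to fix the contacts while the vesicles are still intact.

I'll put the exosomes in PBS, with no Tris, and equalize them by HA signal. Each 10 µL gets 5 µL of fresh 0.015% glutaraldehyde, making 0.005%, for 15 minutes at 37°C. After stopping with 1 µL of 1 M Tris-HCl, pH 8, I can denature in SDS buffer, run a 4–12% Bis-Tris gel, and blot it, top included. Then I'll compare the shares of monomer, small oligomers, and larger material across separate harvests.

What would fool me? Even soluble NM can smear when cross-linked inside vesicles, while its lysate stays monomeric. I therefore need both exosomes and lysate from the starting line. I'll also check whether bands persist when I sonicate before cross-linking.

A size difference would still leave the cause of better seeding unproven. B4 might simply release more vesicles, so I'll book the particle counter too.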